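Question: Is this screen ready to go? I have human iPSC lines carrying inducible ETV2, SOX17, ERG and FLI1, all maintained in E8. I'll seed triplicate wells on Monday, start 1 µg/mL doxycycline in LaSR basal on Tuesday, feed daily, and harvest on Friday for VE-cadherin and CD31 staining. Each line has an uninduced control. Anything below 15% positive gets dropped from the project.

Best answer: Look at how much rests on that cutoff. You are making a permanent decision about each candidate from one way of growing it. Treating everything identically feels fair, but if the candidates have different requirements, whoever picks the protocol has partly picked the winner.

Your cells stay put from Monday to Friday and are induced only in LaSR basal. Under those conditions SOX17 can come in below 5% VE-cadherin-positive, so you would discard it, although sparse replating can bring it to around 44% with no longer induction or added growth factor. ETV2 might pass at about 30%, but look mediocre when it can exceed 90% in plain DMEM/F12 without a passage. Neither effect has an established mechanism, and not every SOX17 line needs replating.

So it isn't ready until both variables are in the design. Give every factor three induction media, LaSR basal, mTeSR and plain DMEM/F12, with two sets of wells for each. Start induction at about 10% confluence. On Thursday, your day 2, take one set off with Accutase and replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline. Leave the second set alone, and include wells in both sets for a day 5 harvest, since the SOX17 figures apply to day 5 and your Friday is only day 3. Score the markers separately, because SOX17 gives little CD31 unless you add FGF2, and don't apply your cutoff until you have seen each factor in all six conditions.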